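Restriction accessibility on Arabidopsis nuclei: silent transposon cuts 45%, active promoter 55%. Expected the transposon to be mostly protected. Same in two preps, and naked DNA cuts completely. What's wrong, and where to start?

My best bet is that the chromatin is being exposed during preparation or digestion, although one site can also mislead. The promoter's 55% is plausible. Start with an enzyme titration on fresh nuclei, covering about a hundredfold range for 15 minutes, with no-enzyme and zero-time controls. In order, I'd consider:

1. Damaged nuclei or overdigestion. If the loci separate at low doses, work there. Check nuclei with DAPI and look for a clean MNase ladder. If either is poor, lyse more gently, keep everything cold, and add protease inhibitors and spermidine.

2. A site in a linker. Silent chromatin still has accessible linkers, so test three or four sites and a second transposon. If only the original site cuts well, nothing is wrong with the prep.

3. Cutting after lysis. If the zero-time sample is cut, or naked DNA added with the stop solution gets cut, stop with excess EDTA, SDS and proteinase K together.

4. Endogenous nucleases. Loss of signal without enzyme points here. Shorten the incubation, wash nuclei more thoroughly, and normalise to a nearby amplicon lacking the site.

If you're using qPCR, make sure the primers detect only one transposon copy, and remember that 45% versus 55% is just 0.3 cycles. If nothing separates the loci, try nuclei from tissue fixed in 1% formaldehyde, or use MNase-qPCR.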